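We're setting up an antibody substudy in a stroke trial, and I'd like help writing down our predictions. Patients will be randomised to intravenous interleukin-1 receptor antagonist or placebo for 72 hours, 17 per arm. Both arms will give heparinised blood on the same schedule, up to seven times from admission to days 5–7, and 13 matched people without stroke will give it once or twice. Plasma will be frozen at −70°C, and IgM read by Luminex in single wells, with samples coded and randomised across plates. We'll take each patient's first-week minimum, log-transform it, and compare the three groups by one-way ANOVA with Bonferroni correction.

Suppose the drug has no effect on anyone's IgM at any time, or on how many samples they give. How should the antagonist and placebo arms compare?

The step most able to create a difference is taking the minimum. The lowest of seven fluctuating, single-well readings will tend to fall below the lowest of one or two, even with identical average IgM. Roughly, the minimum of seven independent readings lies 1.35 within-person standard deviations below the mean, against 0.56 for two and zero for one. With 20% variation, that could make patients look roughly 15–25% lower than people without stroke, and more so if stroke increases fluctuation. However, both randomised arms have had strokes and give equivalent numbers of samples, so they share this bias.

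The infusion is the one material that differs between arms, so could it alter the measurement without altering IgM? The antagonist is a small recombinant protein with no immunoglobulin domains, giving anti-IgM reagents no obvious reason to bind it. It and its excipients will also be heavily diluted for an IgM assay. Appreciable interference is unlikely, and any dilution of blood by infusion fluid should be matched by placebo.

The remaining handling is shared. Heparin can affect assay background, thawed plasma can form fibrin that traps beads, and freezing or tube surfaces can cost a little IgM. None has a reason to favour one arm. Coding and randomising samples across plates turns plate differences into noise, while an occasional falsely low well could become the minimum in either arm.

I would write down that the antagonist and placebo arms should have similar log minimum IgM, with a geometric mean ratio near one and a Bonferroni-adjusted comparison that is very probably non-significant. Report the confidence interval, since 17 per arm cannot establish close equivalence. Both arms may fall below the non-stroke group and make the overall ANOVA significant, but that would not indicate a drug effect or, by itself, prove that stroke lowers IgM.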